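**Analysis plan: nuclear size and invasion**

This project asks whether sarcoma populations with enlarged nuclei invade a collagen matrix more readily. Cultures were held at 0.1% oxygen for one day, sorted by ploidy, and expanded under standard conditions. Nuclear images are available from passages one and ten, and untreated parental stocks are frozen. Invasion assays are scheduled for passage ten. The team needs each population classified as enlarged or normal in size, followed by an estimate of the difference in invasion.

**Basis for classification.** Populations will be classified by measurements at the assay passage against never-hypoxic diploids of equal passage. Sort labels are insufficient, because diploids collected after severe hypoxia can develop enlarged nuclei during expansion, whereas unexposed diploids are expected to stay unchanged. Calling the exposed diploids normal could mean comparing two enlarged populations and wrongly concluding that size is unrelated to invasion.

**Cultures and timing.** We will perform fresh, independent sorts of exposed and unexposed cultures, collecting both ploidies from each. A cell cycle reporter will distinguish tetraploid G1 from diploid G2/M cells. All four fractions and the parent will be imaged after sorting and at passages three, six, and ten. Existing images will be compared with passage-matched, untreated parental cells as a fallback.

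**Size scores.** Each nucleus will be scored as log2(area / reference median). Shared bins will span the pooled data, including the largest nuclei. We will report median ratios and proportions exceeding the reference's 95th percentile. A population will count as enlarged when its median consistently exceeds the range of replicate reference medians.

**Verification.** We will confirm that the reference is stable and use early images to identify which fraction moved if the exposed pair converges. Chromosome counts will establish ploidy. Initial purity checks and agreement between sorts will help assess outgrowth of contaminating tetraploids.

**Invasion.** Each population's invasion will be divided by that of unexposed diploids in the same run and compared between size classes, with sorts as replicates. Exposure and passage will be shown separately, because either may affect behavior at a given size. Assays requiring exposed cells that remain diploid will use early, verified cultures.

**Limits.** Delayed enlargement rests on nuclear areas from one line, so our time course will test it. Matching sizes will not be taken to imply matching karyotypes or invasiveness.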